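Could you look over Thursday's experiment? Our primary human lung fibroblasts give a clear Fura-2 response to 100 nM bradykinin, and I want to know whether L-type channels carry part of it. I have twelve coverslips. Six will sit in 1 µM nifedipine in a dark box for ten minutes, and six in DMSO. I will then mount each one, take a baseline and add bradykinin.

Image the nifedipine going on, before any bradykinin. Limited evidence suggests that even 1 µM can raise fibroblast Ca²⁺, and your dark box would hide a raised baseline or depleted stores, both of which mimic block. Record two drug-free minutes, then ten in nifedipine or DMSO, subtracting each cell's pre-drug mean ratio. A drug-induced rise disqualifies nifedipine as your test. If traces stay flat, add bradykinin.

Before committing those coverslips, try 50 mM KCl, replacing equimolar NaCl. If cells ignore it but answer bradykinin, L-type involvement is unlikely anyway.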